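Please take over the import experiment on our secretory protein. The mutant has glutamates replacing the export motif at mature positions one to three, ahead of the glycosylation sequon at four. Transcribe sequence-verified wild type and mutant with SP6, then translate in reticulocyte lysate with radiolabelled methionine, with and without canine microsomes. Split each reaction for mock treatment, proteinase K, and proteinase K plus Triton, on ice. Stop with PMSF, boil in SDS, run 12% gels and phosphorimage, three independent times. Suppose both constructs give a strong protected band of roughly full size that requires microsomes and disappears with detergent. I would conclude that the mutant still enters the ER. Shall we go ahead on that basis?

What, other than entry into the ER, could leave us with a protected band? The mutant might fold tightly or aggregate and so resist proteinase K. However, that should also protect it without microsomes, and our band requires them. Protein stuck to the outside of vesicles should be digested, while protein stranded across the membrane should generally be trimmed. Nearly full-size protection that disappears with Triton is what we expect from a chain enclosed in the lumen. The detergent sample also shows that the protease is sufficient, and PMSF followed by boiling limits digestion during sample preparation.

The position of the mutation deserves a closer look. Three glutamates immediately after the signal peptide could alter cleavage, and they could change use of the neighbouring sequon. Removing a signal peptide subtracts roughly 2 to 3 kDa, while adding a glycan restores a similar amount, so mobility alone would be ambiguous. That would matter if we were using glycosylation or a size shift as evidence of import. Protease protection depends on neither, so an unglycosylated or uncleaved chain inside the vesicle still counts as having entered.

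Could losing the export motif confuse the result? Such a motif acts on departure from the ER, after translocation, and this reaction is not set up to reproduce onward traffic. The added negative charge might also reduce import efficiency, but our claim is only that the mutant still gets in. A strong protected band beside wild type supports that, without establishing equal import rates or normal secretion in cells.

I'm confident that the existing controls leave little risk of mistaking something else for import. We should go ahead as planned and, if that pattern appears, conclude that the mutant still enters the ER in this cell-free system.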